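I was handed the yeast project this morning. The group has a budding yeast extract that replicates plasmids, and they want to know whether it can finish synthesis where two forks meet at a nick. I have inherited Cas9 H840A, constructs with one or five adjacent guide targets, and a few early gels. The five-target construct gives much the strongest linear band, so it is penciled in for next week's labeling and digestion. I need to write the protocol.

That strong band tells me about breakage, but my question is about repair. In frog extract, stacked Cas9 targets can suppress completion, perhaps because the protein stays put. If I use five and see nothing, I could wrongly blame the yeast. Watching the linear band vanish would not help, since it can enter large products without finishing synthesis. I do not know that yeast behaves the same way, so I will check using different nick sources.

Any nick answers our question. My main substrate will have six tet operators alternating with five Nb.BsmI sites on one strand, with a 23 bp period. I will nick it in a tube, gel-purify the open circles away from the enzyme, and incubate them with Tet repressor for an hour. More repressor goes into the extract. That should hold off ligase without stopping forks, which I must verify here. Leaving repressor out gives my no-collapse control.

For Cas9, I will take the one-target construct and add the complex ten minutes before licensing ends. I need a nuclease-dead partner reaction, a loading control the guide cannot recognize, and about six replicates to cope with scatter.

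Each substrate needs its own baseline. Early uncut samples give the collapsed fraction, f = 2L/(L + C), from linear and circular monomers. If I cannot resolve L, I can use 2(1 − C/C₀), with C₀ the control's peak circular signal. Fast repair would make me underestimate f.

Around two hours, I will extract with phenol–chloroform, since columns would lose the biggest products. After digestion, I will normalize the nick-spanning fragment to a control fragment and then to the no-collapse reaction. Slightly short bands count, because completed repair can drop whole repeats.

Finally, I will ask whether the signal exceeds 1 − f/2, adjusted for replication efficiency. If Cas9 stays at baseline while protected nicks recover, the extract can repair and I should suspect the nick source.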